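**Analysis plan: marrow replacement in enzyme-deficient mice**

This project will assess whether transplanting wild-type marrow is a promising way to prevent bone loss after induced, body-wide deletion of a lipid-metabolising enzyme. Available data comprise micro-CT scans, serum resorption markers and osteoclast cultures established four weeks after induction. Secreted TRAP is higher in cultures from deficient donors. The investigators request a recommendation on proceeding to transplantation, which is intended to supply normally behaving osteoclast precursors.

**Origin of the data.** The existing cultures came from cells that both lacked the enzyme and lived for four weeks in a deficient host. Host stroma, cytokines or hormones can prime precursors or shift their proportions, and standardised culture does not reset them. This could generate the full TRAP difference, in which case grafted cells might acquire the same behaviour. These data will therefore be described only as increased osteoclast-forming capacity of knockout marrow.

**Deciding experiment.** Macrophages will be prepared from floxed CreERt2 mice and Cre-negative littermates with no tamoxifen exposure. Paired portions will receive vehicle or 4-hydroxytamoxifen, initially at 300 nM for 72 hours, with adjustment for excision and survival. Genomic qPCR will establish deletion, because reporter activation can exaggerate it.

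Cells will then receive M-CSF alone or with standard or submaximal RANKL, the lower dose guarding against saturation. Outcomes will be secreted TRAP, TRAP-positive multinucleated cell counts and resorbed hydroxyapatite area.

**Estimation.** The donor mouse will be the unit of analysis.

Intrinsic effect = (treated − vehicle) in Cre-positive cells − (treated − vehicle) in Cre-negative cells.

Its 95% confidence interval will be compared, on a common scale, with the effect following deletion in the animal.

**Decision rule.** Reproduction of the increase will support proceeding. An estimate near zero that excludes the original effect, with deletion verified, will favour action in other cells. Transplantation will then be deferred while lineage-restricted Cre lines locate the source, and joint deletion of paralogues will be considered. Poor deletion or a wide interval will be classed as inconclusive. Inhibitor results will not substitute, since compounds can act on other targets.

**Limitations.** The concern rests on one mouse kinase family, and its relevance to this enzyme is unknown. Deletion in macrophages cannot assess earlier progenitors or functions requiring signals absent from the medium.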